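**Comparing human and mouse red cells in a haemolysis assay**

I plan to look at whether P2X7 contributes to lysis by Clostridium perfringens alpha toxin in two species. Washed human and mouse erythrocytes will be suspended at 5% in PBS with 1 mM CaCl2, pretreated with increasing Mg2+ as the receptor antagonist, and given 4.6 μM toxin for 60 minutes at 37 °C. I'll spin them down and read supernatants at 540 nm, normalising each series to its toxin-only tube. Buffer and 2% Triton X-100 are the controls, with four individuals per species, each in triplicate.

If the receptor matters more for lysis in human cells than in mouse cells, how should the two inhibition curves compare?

The human curve should fall further. Both series start at 100% of their toxin-only lysis, and increasing Mg2+ removes the part that depends on P2X7. If that part is larger in human cells, they will lose more of their lysis, while the mouse curve stays shallower and closer to 100%. Compare the depth of inhibition, since the concentration giving half the effect also reflects how sensitive each species' receptor is to Mg2+.

That reading could be undone if Mg2+ shut down the toxin itself, lowering lysis whatever the receptor was doing. Alpha toxin is a zinc phospholipase C that uses calcium to bind membranes, so Mg2+ would have to displace one of those metals. It is a poor competitor for the tightly bound catalytic zinc, and you are supplying 1 mM calcium for sites that favour calcium. Some competition is conceivable at the top of the series, but both species receive the same toxin, calcium and magnesium. It would tend to pull both curves down, and to erase the expected gap it would have to nearly abolish lysis or protect mouse cells preferentially. Neither is likely across a titration of a few millimolar.

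The straightforward prediction therefore holds. After subtracting the buffer control and averaging each individual's triplicates, expect the curves to separate as Mg2+ rises, with the human curve lying below the mouse curve.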